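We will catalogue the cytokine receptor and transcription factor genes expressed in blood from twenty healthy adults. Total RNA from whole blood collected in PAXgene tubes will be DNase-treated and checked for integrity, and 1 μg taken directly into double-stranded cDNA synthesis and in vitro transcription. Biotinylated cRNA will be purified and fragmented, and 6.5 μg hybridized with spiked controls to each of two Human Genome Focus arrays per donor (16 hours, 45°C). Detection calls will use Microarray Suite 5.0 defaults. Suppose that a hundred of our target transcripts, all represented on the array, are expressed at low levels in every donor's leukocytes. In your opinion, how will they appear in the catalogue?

Let's start with what this labelling method expects: RNA from tissue or cultured cells, where the messenger pool is spread across thousands of transcripts. PAXgene lyses everything in blood, including reticulocytes, so we also collect their globin mRNA. That commonly makes up roughly half to two thirds of the messenger pool. It is intact and polyadenylated, so it survives DNase, passes our integrity check and is amplified with everything else.

Is that enough to matter? Of our 6.5 μg of cRNA, perhaps only 2 to 3 μg will represent other genes. Meanwhile, the concentrated globin fragments cross-hybridize and raise nonspecific signal. Microarray Suite 5.0 calls a transcript Present when its perfect-match probes consistently exceed their mismatch partners. An abundant transcript can tolerate a two- or threefold loss of signal with added noise, but our hundred targets are already near the threshold, so many will drop below it.

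Would our controls warn us? The spikes are added at fixed concentrations and can look acceptable, while duplicate arrays share the same globin burden and will tend to miss the same genes. Better clues would be a sharp globin peak in the unfragmented cRNA trace and a low overall percentage of Present calls.

We should therefore expect many of the hundred, quite possibly most, to be called Absent or Marginal, or Present in only some donors, although everyone expresses them. The catalogue will be incomplete and will suggest false differences between people. We should deplete globin mRNA or block its reverse transcription, first comparing treated and untreated aliquots from a few donors. Isolating leukocytes is an alternative if collection can be changed. Some rare transcripts will still escape detection, so we should check important absences by RT-qPCR and list the rest as not detected.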